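Five sightings is what the program SKA2 requires, by default, before it believes a short stretch of bacterial DNA. That removes sequencing errors. With shallow sequencing, however, many real stretches also turn up fewer than five times. True differences vanish, and the isolates look more closely related than they are. Whenever real cases can fail an entrance test, what remains may look deceptively uniform.

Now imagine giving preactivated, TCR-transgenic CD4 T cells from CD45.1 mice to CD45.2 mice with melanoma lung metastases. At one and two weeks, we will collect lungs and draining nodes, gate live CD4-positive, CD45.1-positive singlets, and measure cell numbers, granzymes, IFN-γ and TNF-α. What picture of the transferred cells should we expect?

Again we have an entrance test, and its mistakes will all fall on one kind of case. CD4 staining corresponds to the five sightings, and donors without CD4 correspond to the discarded DNA.

The analogy can't tell you whether such donors exist. You have to know that in this model they are plentiful within a week, especially in lung. They kill better, make both cytokines less often, and carry more granzyme at two weeks. So expect tidy plots showing too few donors, too little granzyme and too much polyfunctionality, with the lung more distorted than the node.

In SKA2 you lower the cutoff. Here, admitting dim cells still misses the negative ones, so you must change the order. Define donors by CD45.1 among live singlets, then split by CD4. Measure the negative fraction in unstimulated cells for each tissue and date, and report every readout for all donors and for both subsets.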